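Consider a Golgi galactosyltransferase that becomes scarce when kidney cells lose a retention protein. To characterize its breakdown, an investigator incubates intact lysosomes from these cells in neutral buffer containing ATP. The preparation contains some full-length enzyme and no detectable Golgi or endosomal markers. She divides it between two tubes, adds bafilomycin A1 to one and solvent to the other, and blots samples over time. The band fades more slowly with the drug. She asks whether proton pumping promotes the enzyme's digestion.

The meaning of an inhibitor experiment depends on which processes are operating when the inhibitor arrives. In living cells, bafilomycin raises the pH of the Golgi and endosomes as well as lysosomes. Over many hours, it can cause a poorly retained enzyme to collect in the Golgi, apparently because export stalls. Protection under those conditions could reflect either failed transport or failed proteolysis.

In this example, the drug was added to organelles in a tube. Both aliquots began with the same cargo already delivered, and neither has a Golgi to supply more. The conventional interpretation therefore holds: slower disappearance indicates slower digestion.

To quantify the effect, load equal volumes of each whole reaction and keep exposures within the linear range. Divide the full-length band by a lysosomal membrane marker, then express that ratio relative to its starting value. Plot the fraction remaining against time for drug and solvent, and repeat with independent preparations. Consistent protection supports the conclusion that proton pumping promotes digestion of the enzyme in these lysosomes.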